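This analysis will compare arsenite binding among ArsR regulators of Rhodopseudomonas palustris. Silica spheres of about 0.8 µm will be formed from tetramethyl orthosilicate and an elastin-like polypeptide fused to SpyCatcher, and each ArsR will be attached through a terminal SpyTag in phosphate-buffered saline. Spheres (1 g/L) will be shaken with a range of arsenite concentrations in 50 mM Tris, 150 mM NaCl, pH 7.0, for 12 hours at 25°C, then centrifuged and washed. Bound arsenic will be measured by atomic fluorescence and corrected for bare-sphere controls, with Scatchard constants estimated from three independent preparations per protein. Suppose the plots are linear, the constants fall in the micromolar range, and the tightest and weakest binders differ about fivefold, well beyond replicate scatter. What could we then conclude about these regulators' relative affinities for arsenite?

SpyCatcher forms a covalent bond with SpyTag, so each ArsR is held at one defined end, with the SpyCatcher domain and a flexible polypeptide between it and the silica. ArsR binds arsenite through a small cluster of cysteine thiols. A Scatchard plot separates the strength of that binding, given by the slope of −1/Kd, from the number of working sites, given by the x-intercept.

Could tethering have created the difference between proteins? Molecules that are buried or blocked would lower the intercept while leaving the slope unchanged. A substantial mixture of normal and weakened sites would tend to curve the plots, which we are supposing to be straight. To mislead us, attachment would have to alter nearly all the working sites of one regulator severalfold while sparing another. That is possible in principle, but these related proteins share the same mild coupling and flexible support, and their micromolar constants are reasonable for functioning ArsR sites. Any effect shared among them would largely cancel in the comparison.

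We would therefore conclude that the regulators differ in arsenite affinity, with the protein giving the steepest slope and lowest Kd binding about five times more tightly than the weakest. Intermediate proteins would be ranked wherever their differences exceed the scatter among preparations. We will report the values as apparent constants for the immobilized proteins at pH 7.0 and 25°C, and use their order as our ranking of the regulators.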